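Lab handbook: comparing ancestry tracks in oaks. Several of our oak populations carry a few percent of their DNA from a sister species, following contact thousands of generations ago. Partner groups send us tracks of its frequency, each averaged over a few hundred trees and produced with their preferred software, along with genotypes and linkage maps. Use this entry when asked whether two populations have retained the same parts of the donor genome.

1. Run every partner's caller on the same trees. With old, rare ancestry, software alone can create apparent population differences, so simply overlaying the submitted tracks misleads.
2. Save mean posteriors and thresholded frequencies, because the threshold changes which short tracts count.
3. Interpolate onto one regular grid and apply the maximal overlap Haar wavelet transform by chromosome. It contrasts adjacent blocks of doubling width, isolating scales that windows mix.
4. Correlate coefficients between callers at each width, weighting chromosomes by length and jackknifing over them. This is the decisive step, since it reveals the usable resolution. Be prepared for weak agreement across tens to hundreds of kilobases and strong agreement only beyond several megabases. Those figures are not established for oaks, so measure them.
5. Correlate each track with recombination in the same way. Negative fine-scale values are suspect, because longer tracts in regions of low recombination are easier to find. This can also make populations look falsely alike.
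6. Compare populations only at dependable scales, and report patterns that persist across callers and thresholds, since the others may reflect software.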